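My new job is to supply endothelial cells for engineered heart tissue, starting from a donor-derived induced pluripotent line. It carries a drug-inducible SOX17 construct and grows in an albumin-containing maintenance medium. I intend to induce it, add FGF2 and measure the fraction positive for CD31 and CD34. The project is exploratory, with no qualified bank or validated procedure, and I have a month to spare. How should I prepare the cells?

My instinct is to leave the stock alone and tune the induction, but that overlooks the medium the cells start in. In the H9 embryonic line, E8 maintenance gives about 90% CD31+CD34+ cells with SOX17 and FGF2, and TeSR maintenance gives less. E8's lack of albumin might account for that, or other differences in formulation might shift the cells' initial state or the ease of turning on SOX17. I have no grounds to prefer one account, so I will use E8 itself instead of designing an albumin-free version of our medium.

For this donor line, a gain is something to hope for and check by flow. The decision comes down to cost. If a bank had to be rebuilt or a procedure revalidated, I would compare both media side by side first. Here I spend only a few passages, and I have the time. I will move the line into E8, try three passages, then induce with FGF2 included and read both markers together on days 5 and 8.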